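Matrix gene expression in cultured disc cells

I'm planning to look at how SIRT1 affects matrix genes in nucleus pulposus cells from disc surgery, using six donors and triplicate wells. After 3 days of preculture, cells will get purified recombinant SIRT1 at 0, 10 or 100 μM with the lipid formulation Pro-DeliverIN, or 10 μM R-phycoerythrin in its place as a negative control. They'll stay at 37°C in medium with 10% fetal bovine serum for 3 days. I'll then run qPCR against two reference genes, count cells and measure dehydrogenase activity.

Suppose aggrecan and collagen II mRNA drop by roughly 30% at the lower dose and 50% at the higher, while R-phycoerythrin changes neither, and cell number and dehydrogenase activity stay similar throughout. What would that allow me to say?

Picture what a cell meets after preculture. Lipid and protein complexes settle on its membrane within minutes to hours and enter endosomes, from which some cargo escapes. It could lower matrix expression simply in response to that burden, but cells given lipid with R-phycoerythrin go through the same process without doing so. Cell number and dehydrogenase activity also hold steady, so delivery stress or toxicity is a poor explanation. That control covers the lower dose best, since it doesn't match the protein load at 100 μM.

The SIRT1 molecule has its own journey. It might unfold on the lipid, remain in an endosome or be degraded before reaching the nucleus. Some will be lost, but the packaging is noncovalent and designed to release functional protein, and only a small fraction of these large doses needs to arrive. Once inside, it has NAD+ available and carries its own nuclear localization signals. Complete delivery failure would most naturally give no response, whereas you would have a graded one. Nor must the enzyme still be active at harvest, because the mRNA reflects the preceding hours to days.

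The cell also encounters anything purified along with SIRT1. If the protein was made in bacteria, endotoxin could suppress matrix genes without killing cells. At roughly 1 to 10 mg/mL protein, ordinary research-grade contamination could matter, so check the lot's specification, although nothing described points to a contaminated preparation.

You could say that treatment with purified SIRT1 lowers aggrecan and collagen II mRNA in cultured surgical nucleus pulposus cells, by about 30% and 50% with increasing dose, without detectable toxicity or a similar response to control protein. That supports SIRT1 as a negative regulator under these conditions. Claiming that deacetylation is responsible would take an inactive mutant or inhibitor reversal, and matrix protein output would need its own measurement.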